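Structural biologists expect a kinase to phosphorylate the motif they designed for it. In peptide fusions to the protein 14-3-3, however, it probably also phosphorylates the linker, which can then occupy the motif's binding site and be mistaken for it. Any reactive step with a second target can supply a counterfeit of the form being sought.

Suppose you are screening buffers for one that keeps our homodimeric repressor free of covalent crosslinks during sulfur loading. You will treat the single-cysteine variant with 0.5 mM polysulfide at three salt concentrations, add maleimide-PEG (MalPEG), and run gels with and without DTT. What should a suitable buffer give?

The reactive step in this screen is labeling. Its intended target, like the motif, is free persulfide, while its second target, like the linker, is probably a sulfur bridge between subunits. A suitable buffer should give PEGylated monomer that DTT returns to normal size, but so can a buffer in which every chain was crosslinked. You would underestimate crosslinking and could approve the worst condition.

Because labeling can break the dimer, this pattern supports sulfur incorporation without revealing the earlier state. Rank buffers using unlabeled protein.

1. Set aside part of each reaction without label.
2. Treat two further portions with 1–5 mM MalPEG, following one with excess DTT.
3. Load all three on non-reducing SDS-PAGE without boiling.
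4. Among buffers giving the reversible shift, choose the one with the lowest dimer/(dimer + monomer) in its unlabeled lane.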